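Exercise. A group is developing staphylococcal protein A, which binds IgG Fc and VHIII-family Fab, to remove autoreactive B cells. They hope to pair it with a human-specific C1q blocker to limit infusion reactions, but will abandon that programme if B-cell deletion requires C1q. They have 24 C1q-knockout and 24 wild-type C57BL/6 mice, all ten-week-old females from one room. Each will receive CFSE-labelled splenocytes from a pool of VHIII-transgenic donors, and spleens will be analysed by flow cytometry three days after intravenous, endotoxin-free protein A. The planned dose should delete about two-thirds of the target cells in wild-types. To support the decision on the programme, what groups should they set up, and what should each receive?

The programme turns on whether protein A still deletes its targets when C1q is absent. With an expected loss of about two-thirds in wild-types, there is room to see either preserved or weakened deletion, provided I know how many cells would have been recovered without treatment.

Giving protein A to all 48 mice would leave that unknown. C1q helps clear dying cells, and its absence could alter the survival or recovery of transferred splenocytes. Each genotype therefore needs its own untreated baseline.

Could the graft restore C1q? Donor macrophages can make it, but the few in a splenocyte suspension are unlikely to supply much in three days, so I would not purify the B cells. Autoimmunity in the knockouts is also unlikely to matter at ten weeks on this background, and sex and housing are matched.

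Protein A will bind circulating IgG, so what reaches the B cells depends partly on the recipient's antibodies. Can I assume those are alike? Complement helps shape antibody responses, and these knockouts have lacked C1q since birth. Protein A also binds mouse subclasses unequally, so even matching total concentrations would not guarantee matching complexes.

Reduced deletion in knockouts would therefore have two possible readings: C1q is needed, or their IgG supports protein A less well. Only the first bears on pairing it with a blocker. Nothing given tells me whether the second is true or how large it might be, but I can largely remove it by giving every animal a common supply of IgG.

I would use four randomised groups of twelve, with each genotype receiving protein A or vehicle. All 48 mice first get 1 mg of the same polyclonal human IgG intraperitoneally. Labelled splenocytes follow 24 hours later, and the intravenous challenge four hours after that. My one precaution is to confirm the human IgG in serum at harvest.

I would compare deletion against each genotype's own vehicle group, and count only a substantial deficit despite supplementation against the programme. I am reasonably confident this tests necessity, although added IgG could hide a modest contribution.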